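The dye DiI is meant to outline membranes so that microscopists can measure a cell's protrusions. Yet it can fill poorly the fine tubules induced by an overexpressed protein, possibly because it favours some membranes over others. They then seem fewer and shorter than the protein's own fluorescent tag shows. A probe trusted on the familiar form can overlook another.

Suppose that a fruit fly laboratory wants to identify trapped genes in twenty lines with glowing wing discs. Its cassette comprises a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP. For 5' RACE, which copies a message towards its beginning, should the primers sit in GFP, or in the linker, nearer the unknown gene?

Linker primers, like the dye, report only targets that accept them, so messages without the linker would vanish like unstained tubules, leaving good lines unidentified. In one mosquito construct, splicing bypasses the designed acceptor for a cryptic one just before the reporter, removing the intervening sequence without extinguishing fluorescence. Whether flies do this needs checking.

Choose GFP, whose coding sequence every light-producing message must keep. Counting from its start codon, try bases 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence the products, short ones included, to find where fly sequence really joins the cassette.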